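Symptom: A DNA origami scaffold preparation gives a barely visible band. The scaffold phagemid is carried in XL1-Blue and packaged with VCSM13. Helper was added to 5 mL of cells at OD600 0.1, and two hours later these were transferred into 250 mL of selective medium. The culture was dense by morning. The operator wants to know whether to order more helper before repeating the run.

Test the timing and the transfer first. In DH12S with M13KO7, single-stranded yield reflects the size of the initially infected population. Early infection costs several-fold, and subsequent dilution can erase the yield despite healthy growth. Your pair may behave differently, as reports are mixed and many display strains tolerate dilution.

1. Grow replicate 10 mL cultures to OD600 0.1 and 0.6.
2. Infect all at MOI 3, calculating pfu as 3 × OD600 × 8 × 10⁸ × mL.
3. After two hours, dilute a portion of each fiftyfold and leave the remainder undiluted. Add kanamycin and shake overnight.
4. Precipitate particles from 1 mL of each supernatant. Treat them with 100 µg of proteinase K in 50 µL of TE containing 0.1% SDS at 42 °C for one hour, then compare them on 0.7% agarose.

If the denser, undiluted condition wins, grow the entire production volume to 0.6 before infecting. Buy only enough helper for MOI 3–5, since excess adds nothing once nearly every cell is infected. If all lanes are weak, check the helper titer and the construct.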